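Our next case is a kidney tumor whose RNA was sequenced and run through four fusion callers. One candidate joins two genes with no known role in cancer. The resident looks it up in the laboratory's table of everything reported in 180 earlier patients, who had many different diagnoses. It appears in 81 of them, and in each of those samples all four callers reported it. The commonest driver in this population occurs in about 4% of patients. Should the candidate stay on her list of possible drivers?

The usual move is to drop pairs seen in more than about 10% of past patients, which can mislead when the table counts every report from any caller. One noisy program can then make a real driver look commonplace. So ask who supplied the count. Here all four callers agreed in all 81 patients, and counting only patients with agreement leaves the frequency at 45%. No single program inflated it. That is far above the commonest driver, and the pair has no known pathogenic role. She should drop it as usual.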